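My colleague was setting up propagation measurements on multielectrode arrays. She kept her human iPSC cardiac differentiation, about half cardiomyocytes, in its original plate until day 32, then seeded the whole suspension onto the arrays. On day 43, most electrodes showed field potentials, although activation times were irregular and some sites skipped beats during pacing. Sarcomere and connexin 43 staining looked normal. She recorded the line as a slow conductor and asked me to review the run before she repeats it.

Seed the next arrays between days 12 and 18, and let the cells reach day 43 on the electrodes. Unpurified cardiomyocytes lifted after about day 20 tend to settle into clusters with weak connections between them. Each cluster can still generate a field potential, while the wave detours or fails between clusters. Her eleven days of recovery do not rule this out, and neither does normal staining, so the line should not yet be called slow.

I would repeat the run as follows.

1. Choose day 15, provided that coordinated beating has begun, and use that day for every group. Leave several wells undissociated as age-matched controls.
2. Treat with TrypLE for about 5 minutes at 37°C and disperse gently.
3. Seed Matrigel-coated arrays in RPMI/B27 containing 10 µM Y-27632. Seed companion coverslips at the same density for imaging.
4. Feed them in place for 28 days. Any earlier recording should still allow at least 10 days of recovery.
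5. Pace at 60 and 100 bpm, since weak connections may fail only at the faster rate. Require a response to every stimulus and an orderly activation sequence.
6. Map calcium on the coverslips, because electrodes can miss breaks between recording sites. Look for intact wavefronts and an amplitude map with connected, branching pathways.
7. At 100 bpm, take traces from two equal regions at least 10 mm apart along the propagation path, align their first peaks and correlate them. Treat 0.8 or above as provisionally uniform, calibrating against controls because noise also lowers the score.
8. Compare optical velocity and maximum capture rate with the undissociated wells.

The timing rule rests on optical work from a single laboratory, and its mechanism is unknown. She can check it by seeding arrays on days 14, 18 and 24 and recording all of them on day 43. If early-seeded sheets and undissociated wells are also slow, her original interpretation becomes much more credible.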